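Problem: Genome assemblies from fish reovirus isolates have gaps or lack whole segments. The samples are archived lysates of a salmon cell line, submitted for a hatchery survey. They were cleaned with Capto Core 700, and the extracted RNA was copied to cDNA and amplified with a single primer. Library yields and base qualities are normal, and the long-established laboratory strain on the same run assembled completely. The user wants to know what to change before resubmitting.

Such libraries typically arise when host RNA is amplified alongside a little viral RNA. The resin captures only material below about 700 kDa, so large ribosomal RNAs can escape with the virions. Yield and quality then look normal, while an adapted strain may contain enough virus to succeed anyway.

Map the reads to salmon sequences, including rRNA, and to the virus. If rRNA dominates, add depletion before reverse transcription. Hybridize the resin-cleaned RNA with DNA probes matching salmon 18S, 28S and mitochondrial RNAs. Digest with RNase H, then DNase I, and bead-purify before making cDNA.

For avian reovirus in chicken cells, this usually turns a few percent viral reads into more than half. That gain is not established for fish cells, so process a few survey isolates with and without depletion.

Use their viral fraction to order 200 × genome length / (usable read length × passing fraction × viral fraction) raw reads each. Accept an assembly only when every expected segment is well covered.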